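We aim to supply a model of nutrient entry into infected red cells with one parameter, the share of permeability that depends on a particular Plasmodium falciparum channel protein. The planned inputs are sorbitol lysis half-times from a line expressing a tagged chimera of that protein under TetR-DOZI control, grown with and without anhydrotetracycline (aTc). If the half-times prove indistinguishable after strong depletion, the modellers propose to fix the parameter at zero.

Equal half-times will not justify zero, because such a line can already be impaired on aTc, and a shared deficit cancels in the ratio. We will assay the unmodified parent, with and without aTc, alongside both arms in at least three stage-matched, independent trials. Each arm's reciprocal half-time will be compared with the parent's, allowing for any drug effect. If both are equally low, we will report the shortfall without assigning it to the protein, since its cause would be unknown. The parameter will then remain unestimated pending further evidence, such as a knockout.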